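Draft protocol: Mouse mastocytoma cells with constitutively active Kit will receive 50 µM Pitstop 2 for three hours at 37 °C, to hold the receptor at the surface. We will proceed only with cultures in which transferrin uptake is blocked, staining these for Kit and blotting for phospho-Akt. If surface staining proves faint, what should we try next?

Comments: Most people would suspect inactive drug, but your transferrin criterion excludes that.

The draft closes just one way in. Where an alternative exists, it can sustain the process and make a sound intervention look ineffective. Disabling release from dopamine neurons, for instance, leaves a misleadingly large current in brain slices, because norepinephrine axons activate the same receptors.

Here the alternative appears to be raft-dependent uptake, which also destroys Kit faster. Clathrin blockade alone can therefore deplete the receptor, and you might blame weaker signalling on its location. Results vary between laboratories, so test this next:

1. Set up vehicle, 50 µM Pitstop 2, 1 µg/mL fresh filipin to disrupt rafts, and both drugs added together.
2. After three hours, stain one set and lyse another.
3. Measure mature Kit, about 160 kDa, against a loading control.
4. Accept retention only if Kit outlines the cells and the mature band is preserved.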